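Many processes reward a harder push only up to a point, after which obstruction or disorder eats into the yield.

Biologists studying DNA repair in frog egg extract create damage with a strand-cutting form of Cas9. Giving it several neighbouring targets produces more breaks, but can stop repair from finishing, probably because the enzyme remains parked on the DNA.

Dental researchers use peptide coatings to guide enamel regrowth. A rich mineral bath ought to hurry things along, but can bury the surface in disorganised crystals, probably through spontaneous precipitation. In each case the process starts vigorously and ends badly.

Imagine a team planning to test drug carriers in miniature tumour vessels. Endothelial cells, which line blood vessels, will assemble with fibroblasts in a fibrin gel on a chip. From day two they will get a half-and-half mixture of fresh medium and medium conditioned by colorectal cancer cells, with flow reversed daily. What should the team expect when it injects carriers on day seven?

Once again, a large dose is expected to produce an intricate, working result, and may overshoot. Tumour secretions supply the push, as the cuts and minerals do, while open plumbing is the counterpart of mended DNA or aligned enamel. The resemblance is only a pattern, but experience with these chips bears it out. At half strength or above, tumour-associated markers rise further while vessels take extreme shapes and carry fluid unreliably. Good carriers could be blamed for poor delivery.

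The better starting dose is one-third conditioned medium from 48 hours, although the evidence is qualitative and from one cancer line. The added growth factors VEGF and FGF should stop after 24 hours, the schedule on which that dose works. Keeping them also merits a pilot, since some laboratories grow perfusable unconditioned vessels that way. The team should pick its recipe by whether a tracer, 70 kDa dextran, crosses the network on day seven.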